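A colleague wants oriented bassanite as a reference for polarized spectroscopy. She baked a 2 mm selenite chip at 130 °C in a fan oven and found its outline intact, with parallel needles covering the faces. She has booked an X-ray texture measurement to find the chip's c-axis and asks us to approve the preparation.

Expect powder rings with no common c-axis. Even at 1–2 mm, gypsum apparently traps its released water, which dissolves the interior and deposits randomly oriented bassanite. The fan cannot remove that water, and the needles describe only the surface.

She should grind fresh selenite through a 35 µm sieve first, then heat it for one hour at 130 °C. Brief electron diffraction can check individual grains: single-crystal spots from a porous grain that began as one crystal support inherited orientation. Her reference would then be a single grain, which requires microspectroscopy.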